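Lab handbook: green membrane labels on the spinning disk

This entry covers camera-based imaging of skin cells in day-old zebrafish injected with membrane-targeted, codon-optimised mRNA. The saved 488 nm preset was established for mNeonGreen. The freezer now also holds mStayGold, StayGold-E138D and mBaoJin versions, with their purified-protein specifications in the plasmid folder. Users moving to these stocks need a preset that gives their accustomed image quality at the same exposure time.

1. **Begin with the existing power for mStayGold, twice that for E138D, and a calibrated increase for mBaoJin.** In these embryos they are, respectively, about equal to, half as bright as, and dimmer than mNeonGreen. Their strength is photostability.
2. **Do not derive presets from the specifications.** They omit protein folding, maturation and persistence, whatever the detector. Even cautious estimates can supply half the necessary light.
3. **Co-inject each construct, including mNeonGreen, with identically tagged mScarlet3 mRNA, about 40 pg each.** Red signal controls for injection variability.
4. **Image about 20 embryos per construct, three fields each, at fixed settings.** The starting values come from one confocal and need checking here.
5. **Subtract laser-off backgrounds and average green/red ratios per embryo.** Camera offset would otherwise distort the ratios.
6. **Divide the preset power by B, the candidate's mean ratio over mNeonGreen's.** Signal is proportional to power below saturation. Confirm the result on raw images.
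7. **Compare bleaching at equal starting signal.** Equal power makes dim labels look unduly durable.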